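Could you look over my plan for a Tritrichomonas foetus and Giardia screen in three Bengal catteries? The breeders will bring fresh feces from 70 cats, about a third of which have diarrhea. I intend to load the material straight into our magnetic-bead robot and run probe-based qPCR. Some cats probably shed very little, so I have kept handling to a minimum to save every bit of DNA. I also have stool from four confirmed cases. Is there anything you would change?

I would add a solvent wash for all the cats, whatever their stool looks like. Minimal handling can leave almost every extract inhibited, which hides your low shedders. DNA dissolves poorly in chloroform:methanol, so you should lose little, and you may gain three or four cycles.

1. Homogenize each stool and put 100 mg in a chloroform-resistant tube.
2. In the hood, add 1 mL of 2:1 (v/v) chloroform:methanol, shake hard for 30 seconds, and vortex for 10.
3. Spin at 2,000 rpm for 5 minutes. Send both liquids to halogenated waste, but save the pellet and interface solids.
4. Dry for at least 10 minutes at 40°C, until no solvent remains, then extract normally.

Try your confirmed cases both ways first, since this is unproven against bead beating or inhibitor-removal buffers. Measure how far each extract delays a foreign DNA spike relative to water on the same plate. Proceed if washing reduces that lag without delaying the parasite signal. Keep the spike afterward, and dilute or repurify any negative lagging over three cycles.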